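Intestinal biologists reasonably expect a Paneth cell driver to affect Paneth cells alone. Deleting Atoh1 with Defa4-Cre does serve that purpose in young mice. Older mice, however, lose secretory cells broadly in the small intestine, possibly because rare recombined stem cells found mutant crypts.

Fly geneticists place similar faith in drivers listed for the salivary gland. When these activate a death gene, entire broods can die, probably from damage elsewhere, and the glands wrongly appear indispensable. In each case, the conclusion depends on an incomplete list of what was removed.

**Worked case**

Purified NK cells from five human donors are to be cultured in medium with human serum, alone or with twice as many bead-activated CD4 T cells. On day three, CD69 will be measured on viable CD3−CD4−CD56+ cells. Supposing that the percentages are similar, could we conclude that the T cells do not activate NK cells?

This inference also depends on knowing everything that a marker removes, and a new cellular state can lengthen that list. The exclusion gate matches the drivers, T cells are its intended target, and NK cells are the collateral loss. Those lost probably had the most T cell contact, so a real response could be missed.

The conclusion is therefore unsafe. By a route unrelated to genetic drivers, CD3 passes from activated T cells onto roughly 6–40% of NK cells, and by day three most NK cells may be CD4-dim. Repeat the experiment with NK cells labelled before mixing, using 5 µM CFSE for 10–15 minutes at room temperature, followed by quenching and washing. Disperse conjugates with EDTA, and compare CD69 among all live CFSE-positive singlets, including CD3-positive and CD4-dim cells.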